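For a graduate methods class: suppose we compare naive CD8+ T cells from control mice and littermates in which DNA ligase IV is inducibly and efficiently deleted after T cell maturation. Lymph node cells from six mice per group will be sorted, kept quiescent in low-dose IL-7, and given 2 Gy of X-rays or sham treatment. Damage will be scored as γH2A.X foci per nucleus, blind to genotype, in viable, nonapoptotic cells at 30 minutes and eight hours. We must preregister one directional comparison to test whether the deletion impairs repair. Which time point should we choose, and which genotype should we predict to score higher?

Foci report the balance between break formation and resolution. At 30 minutes, they mainly reflect the breaks delivered, which should be similar in both genotypes. A 2 Gy dose also produces dozens of breaks in a small lymphocyte nucleus, so crowding will compress any early difference. By eight hours, normal cells should have resolved most foci, giving a repair defect room to show.

That expectation depends on the cells needing ligase IV. Cycling cells can use homologous recombination after replication, but your quiescent naive cells have no sister chromatid and rely heavily on classical end joining. Alternative end joining is slow and weak in G0, so it is unlikely to close the gap within eight hours. Deletion after maturation also avoids the failure of V(D)J recombination that would otherwise prevent these cells from developing.

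The marker must also work in the mutant. Losing an upstream kinase can reduce foci despite worse repair, but ligase IV acts at the final sealing step. ATM and DNA-PK remain available to phosphorylate H2A.X, so unrepaired breaks should stay marked. Residual ligase protein could shrink the effect, although efficient deletion makes that a secondary concern, and it would not reverse the direction.

Finally, resting lymphocytes die readily after irradiation, and apoptosis generates its own γH2A.X signal. Your restriction to viable, nonapoptotic cells handles that artifact. Preferential death of badly damaged mutant cells could narrow the difference, but surviving cells will also have received many breaks that they cannot efficiently rejoin. The shams will reveal any baseline difference.

There is little risk that these effects will erase or invert the expected result. Preregister the eight-hour comparison, with the mouse as the unit of analysis, and predict more foci per nucleus in the ligase IV-deleted cells.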